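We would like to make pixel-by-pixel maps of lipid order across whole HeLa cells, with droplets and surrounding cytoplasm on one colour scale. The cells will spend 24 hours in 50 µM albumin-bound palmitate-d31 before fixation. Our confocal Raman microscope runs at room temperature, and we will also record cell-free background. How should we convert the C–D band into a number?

A single scale will have to describe one label in very different environments. Shape fitting works only where the references reproduce each environment, and choosing them for chemical resemblance gives no assurance of that. When one region is poorly represented, the error follows the structures in the image and passes for biology.

Your cytoplasm will be fairly fluid and your droplets ordered. If you calibrated with the compound you feed, diluted into liquid oleic acid, the droplets would read as too disordered and the map would lose contrast. Mixtures richer in palmitic acid-d31 also miss the droplet band, probably because they don't mix completely.

What works in practice is the deuterated phospholipid DPPC-d62 mixed with unlabelled DOPC, even though droplets hold mostly neutral lipid. This pair spans nearly everything you will see. Calling the DOPC/DPPC-d62 ratio x, expect droplets near 0, meaning almost pure DPPC-d62, and cytoplasm around 2–4.

Mix x = 0–8 in steps of 0.5 in chloroform, dry on calcium fluoride, and make sure that about ten positions per spot agree. Crop to 2000–2300 cm⁻¹, subtract the slope and normalize. At each wavenumber, regress intensity on x with piecewise cubic Hermite polynomials, with knots at 0, 2, 4, 6 and 8. Fit each pixel as nonnegative amounts of this reference and your background, plus a linear baseline. Colour by x, mask weak pixels, and mark droplets peaking below the x = 0 reference as out of range.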